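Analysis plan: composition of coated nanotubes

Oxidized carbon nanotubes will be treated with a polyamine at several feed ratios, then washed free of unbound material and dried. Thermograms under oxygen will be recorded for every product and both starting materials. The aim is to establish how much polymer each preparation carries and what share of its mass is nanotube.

Composition will be determined from nitrogen mass percentages (N), measured by replicate CHN analysis of each product, the uncoated oxidized tubes and the exact polymer applied. We will calculate polymer wt% as 100 × (N_product − N_tubes)/(N_polymer − N_tubes), taking the remainder as nanotubes.

Thermograms will serve only as qualitative evidence of coating. Otherwise stable tubes seem to combust together with a polyamine layer, potentially inflating even blank-corrected loadings two- to threefold. Because support for this explanation is narrow, we will check each product for mass loss well beyond its calculated polymer plus the tubes' own contribution.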